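Markers are shared more widely than their names suggest, and the expected cells get the credit. Two cases from my reading show how.

A fly driver described as brain-specific can induce sleep and then an apparent rebound. That second phase probably comes from nerve cord neurons that it also labels. Blocking expression in the cord tests which effects need them.

In the mouse abdominal cavity, CD115 marks macrophages but also apparent dendritic cells, inflating macrophage counts. Staining for a second protein, RELMα, separates the mixed subset. Both solutions bring in a distinction that the original marker can't make.

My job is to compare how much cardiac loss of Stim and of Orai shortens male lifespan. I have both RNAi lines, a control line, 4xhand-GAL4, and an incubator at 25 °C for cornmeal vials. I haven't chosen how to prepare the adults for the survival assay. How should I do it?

I too have one marker defining my tissue, so anything else it reaches could masquerade as heart. My equivalent of the nerve cord is the wing hearts, accessory pumps that express hand. Either knockdown damages wings, probably through them, and would exaggerate my cardiac deficit about 2.5-fold.

I can remove that consequence physically. On the day of eclosion, I will cut both wings near the hinge in all three genotypes, with matched anesthesia, and compare medians across three cohorts of about 30 each. Clipping leaves the driver active elsewhere, so I also need my second identifier. I will repeat both knockdowns with tinC-GAL4, which spares the wings and should give similar deficits.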